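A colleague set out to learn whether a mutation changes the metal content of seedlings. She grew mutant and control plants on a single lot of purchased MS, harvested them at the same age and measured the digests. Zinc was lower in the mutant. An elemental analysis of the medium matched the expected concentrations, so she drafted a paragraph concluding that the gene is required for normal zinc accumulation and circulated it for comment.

The conclusion is broader than her controls allow. Some purchased MS includes citrate, although the standard formula has none. Citrate binds metals, can depress seedling iron, and can separate genotypes whose zinc would otherwise be similar. Elemental analysis cannot reveal it, and using one lot does not make genotypes respond alike.

She should request the full composition, including stabilisers, and above all repeat the comparison on MS assembled from its component salts. Portions of each batch should receive 0, 50 or 100 µM citrate at pH 5.7, with her original product run alongside. Every genotype and medium needs at least three replicates of roughly 200 ten-day-old seedlings, and preferably an older harvest too.

She can then compare mutant-to-control ratios for each metal and test whether genotype interacts with citrate. If matching the product's citrate level recreates a gap absent from the baseline, her paragraph should describe a real but citrate-dependent phenotype. Nobody should assume that outcome, because the supporting evidence is slim and it is unclear how many products contain citrate.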